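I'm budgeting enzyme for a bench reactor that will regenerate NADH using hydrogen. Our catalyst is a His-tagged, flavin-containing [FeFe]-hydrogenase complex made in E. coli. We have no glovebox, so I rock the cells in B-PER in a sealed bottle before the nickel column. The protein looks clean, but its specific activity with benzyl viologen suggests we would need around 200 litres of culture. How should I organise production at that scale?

Hold off on booking a fermenter. Detergent extraction can cost such a complex over nine tenths of its activity while leaving it purifiable, so your estimate could be far too high.

Grow one litre and resuspend the cells in 10 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, plus lysozyme and DNase I. Saturate buffers with nitrogen and flush samples with argon, which can suffice without a glovebox.

Sonicate below 10 °C at about 20% amplitude, 5 seconds on and 5 seconds off. Three to five minutes of pulses is an untested starting point, so stop when protein release levels off. Clarify in sealed tubes and purify promptly. Try buffers with and without fresh dithionite if your resin tolerates it.

Support for this approach comes from a single enzyme, so compare the new specific activity with your old one. Then size production from the better preparation's yield and actual NADH formation rate, which viologen assays cannot establish.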